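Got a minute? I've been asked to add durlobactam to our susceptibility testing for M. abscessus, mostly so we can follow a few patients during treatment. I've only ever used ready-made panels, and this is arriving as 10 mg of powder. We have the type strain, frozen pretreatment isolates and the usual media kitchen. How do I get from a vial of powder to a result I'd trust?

I'd use agar dilution, testing each patient's pretreatment and later isolates side by side. Acquired durlobactam resistance, especially from losing the penicillin-binding protein PonA1, can be high on agar yet barely shift a broth MIC. Its clinical effect is unknown and there are no M. abscessus breakpoints, so report MICs as investigational.

Check the certificate for salt form and potency, then dissolve the whole vial in sterile water to 5.12 mg/mL of active drug, a little under 2 mL. Filter sterilise and freeze single-use aliquots at minus 80 °C.

Pour 7H10 with OADC in 48-well plates, with twofold dilutions from 1 to 128 mg/L plus growth and sterility wells. Vortex fresh colonies with glass beads, let clumps settle, adjust to OD600 0.05 and spot 15 µL. Confirm by colony count. Seal, incubate five days at 37 °C and read complete inhibition, deciding beforehand how to score haze and single colonies.

Validate with the type strain and baselines on three separate days first. Expect the type strain near 8 mg/L, agreeing within one dilution, and include it every time. Treat a reproducible fourfold rise as reduced susceptibility, then sequence the pair to check relatedness and ponA1.

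If patients also receive a carbapenem, test it alone and with durlobactam fixed at 1 mg/L, since 4 may inhibit growth by itself. Use cation-adjusted Mueller-Hinton broth, 50 µL of double-strength drug plus 50 µL of inoculum, giving about 500,000 CFU/mL. Read after three to five days at 30 °C, once controls have grown well, keeping the day consistent. Unchanged broth results cannot exclude durlobactam resistance.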